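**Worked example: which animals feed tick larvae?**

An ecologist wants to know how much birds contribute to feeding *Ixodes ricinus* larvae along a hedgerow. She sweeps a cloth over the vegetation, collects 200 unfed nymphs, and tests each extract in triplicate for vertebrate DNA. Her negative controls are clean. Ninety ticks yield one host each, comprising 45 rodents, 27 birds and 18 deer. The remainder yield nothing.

Host DNA in an unfed tick is left over from earlier meals. Adults have had two, and larval DNA can survive both molts, so one detected host could belong to either meal and two could both be real. These ticks, however, are nymphs and have fed only as larvae. Assign the detections directly: birds supplied 27/90, or 30%, of detected larval meals. Should you extend the survey to adults, check carryover in ticks reared on known hosts, since the evidence is slight and laboratories disagree.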